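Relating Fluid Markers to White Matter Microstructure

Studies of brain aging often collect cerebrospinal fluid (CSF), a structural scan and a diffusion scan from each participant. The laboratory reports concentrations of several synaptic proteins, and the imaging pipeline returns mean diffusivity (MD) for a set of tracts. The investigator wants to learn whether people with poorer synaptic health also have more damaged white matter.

The customary analysis regresses MD on concentration, relying on an anisotropy threshold and a white matter volume covariate for protection, but bias from ventricular size can survive both. Enlarged ventricles may dilute proteins and also put more CSF into white matter voxels. Because CSF diffusivity is about four times that of the tissue, slight mixing raises MD. The resulting negative slope mimics the biological prediction.

1. Regress total ventricular volume on intracranial volume, and call the standardized residual V.
2. Examine how V relates to each protein and each tract's MD.
3. Fit MD ~ protein + age + sex + other covariates, then add V in the same participants. Do this for every protein and tract, since sensitivity may differ.
4. Report both coefficients, their confidence intervals, and 1 − (coefficient with V / coefficient without V).
5. Repeat without cognitively impaired participants.

Judge the change in the coefficient, since lost significance may only mean lower precision. If it holds, the association is independent of ventricular size. If it falls substantially, describe it as inseparable from ventricular enlargement. This does not prove artifact, because enlargement also reflects neurodegeneration.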